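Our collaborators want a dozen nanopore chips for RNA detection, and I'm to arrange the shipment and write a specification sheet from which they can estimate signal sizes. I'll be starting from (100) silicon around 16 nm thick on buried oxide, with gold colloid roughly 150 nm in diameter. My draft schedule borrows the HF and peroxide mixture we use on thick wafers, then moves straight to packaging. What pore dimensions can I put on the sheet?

I can't quote a diameter until I know the openings will be round, and borrowing the thick-wafer mixture doesn't ensure that. A bath can be rich in HF and still have around eight times the peroxide a thin film needs. In 19 M HF with 155 mM peroxide, 200 nm gold skates sideways through 18 nm silicon, leaving slits less than 10 nm across and up to micrometers long. My materials are close enough that I'd expect the same trouble, and a slit would make their signal estimates meaningless.

So the peroxide comes down to about 20 mM, with HF near 19 M. Stopping at 40 or 80 mM wouldn't give round pores consistently. My bet is that the lean bath works by letting the gold fall away at the oxide, though I wouldn't be shocked if it just slowed the particles. My film and colloid are both within the recipe's range, so I can use it straight away.

I'll make it fresh from 3.2 mL of water, 6.4 mL of 49% HF and 20 µL of 30% peroxide, which is 160:320:1. That calls for every HF precaution, since a small patch of exposed skin can be fatal. I'll dice to 5 × 7.5 mm, deposit the gold, tape the backs and give each chip 20 µL for 60 seconds before rinsing and drying.

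The schedule also needs SEM time before packaging. In views several micrometers wide, I'll find the pores by the 200–300 nm circles undercut in the oxide. Some will have tracks alongside, which our collaborators should be told. If I get slits instead, my first try will be half the peroxide at the same HF, making sure that holes still open.

I'll switch the schedule to 160:320:1, specify nominal 4–5 nm pores with occasional tracks, and ship only inspected chips.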